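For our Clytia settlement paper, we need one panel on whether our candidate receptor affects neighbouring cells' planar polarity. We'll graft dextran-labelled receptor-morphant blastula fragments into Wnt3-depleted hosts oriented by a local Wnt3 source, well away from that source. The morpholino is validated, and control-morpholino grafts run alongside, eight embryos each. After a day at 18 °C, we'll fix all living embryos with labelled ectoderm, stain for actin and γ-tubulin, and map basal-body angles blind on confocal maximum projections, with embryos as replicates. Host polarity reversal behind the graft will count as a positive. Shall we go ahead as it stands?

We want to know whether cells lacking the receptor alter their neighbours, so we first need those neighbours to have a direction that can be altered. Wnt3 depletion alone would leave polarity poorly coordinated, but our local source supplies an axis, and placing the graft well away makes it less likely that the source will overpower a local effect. That also leaves the tissue open to any other local influence, so we should ask whether missing receptor is the only thing a graft introduces. Some fragments will heal flush, while others may bulge and stretch the cells around them. Both kinds count as living embryos with labelled ectoderm, and a maximum projection discards their height. Eight controls would expose a disturbance that happens every time, but could underrepresent an intermittent one.

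Reasoning takes us only as far as that gap. It is by experiment, on few embryos, that badly integrated Clytia grafts have been found to sometimes behave as aboral poles. Host polarity arranges itself radially around them over long distances, even with control tissue. Cells behind such a graft are reversed, so our criterion risks crediting the receptor with an effect of surgery.

We'll go ahead only with an integration score added. Using side views of uncompressed embryos and the actin channel alone, we'll identify protruding grafts, rosettes and borders of elongated cells. We'll report how often these occur in each group, and infer receptor function only from the flat, well-integrated remainder.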